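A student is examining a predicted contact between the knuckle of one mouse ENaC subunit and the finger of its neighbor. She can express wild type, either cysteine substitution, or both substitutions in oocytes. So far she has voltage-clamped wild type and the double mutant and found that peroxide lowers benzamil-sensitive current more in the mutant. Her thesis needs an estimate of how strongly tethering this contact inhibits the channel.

**1. Most people would first divide the double mutant's remaining fraction of current by wild type's. Why might that mislead her?**

It assigns every additional loss to the tether. Yet peroxide can substantially inhibit a channel carrying just one of the cysteines, possibly by converting its thiol to an acid that DTT cannot reduce. The same reaction can occur in the double mutant and inflate her estimate. She needs both single mutants to detect it.

**2. Which recordings would give a cleaner answer?**

She should try a short, dilute copper exposure, which can link a pair while sparing the controls. Each of the four constructs needs three separate groups of oocytes.

The first receives 10 mM DTT for two to five minutes. A response in the double alone suggests spontaneous bonds, so she would reduce and wash before oxidizing.

The second receives 1 µM copper sulfate for about 40 seconds, a wash, and 10 mM DTT for one minute. A tether should require both cysteines, withstand washing and yield to DTT. She should begin with wild type, because copper tolerance varies and support for this dose comes from just one pair.

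The third receives 0.045% peroxide for three minutes, wash for one, and DTT for two. A single mutant with excess loss that DTT fails to restore exposes the side reaction.

**3. What should she calculate and claim?**

With R as benzamil-sensitive current after treatment over that before, independent effects predict R_expected = R_single1 × R_single2 / R_wildtype. Tethering accounts for inhibition of 1 − R_double / R_expected. Competition for the thiols makes this inexact, so a large adjustment needs confirmation with the second reagent.

She should quote the reagent that affects her controls least, keeping peroxide as an option if both singles behave like wild type. Her figure describes whole-cell current, since a per-channel value requires the linked fractions before and after. Copper might catalyze a disulfide or bridge the cysteines, and DTT would reverse either.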